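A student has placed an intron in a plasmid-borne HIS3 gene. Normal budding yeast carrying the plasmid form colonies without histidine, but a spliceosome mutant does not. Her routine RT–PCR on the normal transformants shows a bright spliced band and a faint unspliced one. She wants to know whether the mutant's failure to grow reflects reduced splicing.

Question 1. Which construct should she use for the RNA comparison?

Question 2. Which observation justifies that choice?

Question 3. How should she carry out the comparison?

Answer 1. She should keep the plasmid she used on plates.

Answer 2. The bright spliced band settles it. A stronger reporter is needed when normal cells make enough product to form colonies but too little to show on a gel. Her normal cells give ample signal against which to see a loss.

Answer 3. She should grow replicate cultures with histidine, retaining plasmid selection, and amplify across the intron without reaching saturation, including controls lacking reverse transcriptase. A consistently lower spliced fraction in the mutant would support a splicing defect.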